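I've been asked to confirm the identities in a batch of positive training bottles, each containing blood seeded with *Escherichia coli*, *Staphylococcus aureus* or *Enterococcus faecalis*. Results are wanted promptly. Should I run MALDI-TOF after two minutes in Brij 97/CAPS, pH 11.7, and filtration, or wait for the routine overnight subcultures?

Clearing away background can remove the signal too. Fixing and clearing rice leaves dims certain fluorescent proteins, possibly through inadequate fixation.

Here that would require a susceptible species. This preparation can lose *Cutibacterium acnes*, thick wall and all, and often *Neisseria meningitidis*, reportedly by lysis before filtering. Reports are mixed, and tolerance needs checking by species, not wall type. But my bottles hold three species already known to perform well.

I'll go direct: 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, for two minutes. Then I'll filter, wash three times and spot in duplicate, adding formic acid and, once dry, matrix.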